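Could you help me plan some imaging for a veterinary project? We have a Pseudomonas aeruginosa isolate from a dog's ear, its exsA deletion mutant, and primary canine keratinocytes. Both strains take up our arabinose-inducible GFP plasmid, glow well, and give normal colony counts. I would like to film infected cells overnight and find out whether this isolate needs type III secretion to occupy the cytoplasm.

I would change the parent isolate's label first. Arabinose induction of that plasmid can reduce type III secretion system (T3SS) output and leave fewer bacteria spreading in the cytoplasm. Your parent could then resemble a vacuole-bound mutant, even with good brightness and viability.

Give the parent GFP driven by a T3SS promoter, which needs no inducer. Keep the inducible plasmid in the mutant, since the reporter requires ExsA. Add amikacin and propidium iodide at 3 hours, having confirmed that your isolate is susceptible. About half an hour later, bring only the mutant wells to 1% L-arabinose. Score location in invaded cells that exclude the dye.

This bias is known from one strain background and one construct, so measure it in your system. Film the parent with each label, and compare its EGTA-triggered secretion with and without the inducible plasmid, each with and without arabinose. Use a common label only if spread and secretion both hold up.

The reporter leaves T3SS-off bacteria dark. To count those too, add inside/outside antibody staining of parallel fixed wells.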